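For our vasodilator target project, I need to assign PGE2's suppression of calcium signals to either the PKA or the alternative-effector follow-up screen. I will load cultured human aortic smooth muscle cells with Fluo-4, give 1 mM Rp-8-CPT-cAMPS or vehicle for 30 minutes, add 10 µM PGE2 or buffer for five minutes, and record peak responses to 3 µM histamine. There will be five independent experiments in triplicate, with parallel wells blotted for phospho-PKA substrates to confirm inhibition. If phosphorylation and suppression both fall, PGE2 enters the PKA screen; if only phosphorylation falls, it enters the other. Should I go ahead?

My decision rule assumes that if PKA carries the signal, inhibiting it must weaken suppression. At 10 µM, however, PGE2 is probably hundreds of times above the concentration needed, given the nanomolar affinities of its receptors. The cells may make far more cAMP, and activate far more PKA, than full suppression requires. Rp-8-CPT-cAMPS competes with that cAMP for the regulatory subunits, so even 1 mM outside the cell could leave enough active kinase to do the whole job.

The blot would not protect me from this. It mostly reports abundant substrates across the cell, whose phosphorylation could fall substantially while a few targets near the site of cAMP production stay phosphorylated. I would then see less phosphorylation with intact suppression and send a PKA-dependent response to the wrong screen. I cannot tell how large the reserve is, but five experiments would simply repeat any error it caused.

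More inhibitor or a longer preincubation is an uncertain remedy, and going above 1 mM invites off-target effects. Lowering PGE2 is more informative, because near half-maximal suppression there is no surplus to hide a loss of kinase activity. I am less concerned about the inhibitor altering histamine responses directly, since the wells without PGE2 cover that, or about Fluo-4 saturation, since 3 µM histamine should be submaximal.

I will therefore replace the single dose with a PGE2 series from 0.1 nM to 10 µM, with and without inhibitor, normalizing each curve to its own buffer control, and run the blots at a near-half-maximal dose as well as the top one. A reproducible rightward shift or reduced maximum sends PGE2 to the PKA screen, even if suppression at 10 µM survives. It enters the alternative screen only if the curves overlap despite clearly inhibited phosphorylation at the lower dose.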